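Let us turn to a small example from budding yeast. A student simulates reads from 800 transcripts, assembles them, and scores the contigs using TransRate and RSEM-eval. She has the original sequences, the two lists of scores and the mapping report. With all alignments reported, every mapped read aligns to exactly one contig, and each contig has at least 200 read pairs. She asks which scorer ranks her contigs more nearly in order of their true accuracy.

She should calculate one Spearman correlation per tool over all matched contigs and compare the two directly.

When would that be unsafe? These scorers divide ambiguous reads among contigs by probability. If an accurate contig sits inside a longer one, it can lose its reads and drop to the bottom of the scale. Alignment accuracy takes no account of redundancy, so a heap of such contigs can change which scorer wins. In that situation, you report the comparison both with and without the bottom-scored rows.

But look at her mapping report. Each read has only one place to go, and every contig has plenty of them. No contig is losing its support to another. If one scores poorly here, that judgment is part of what she is testing, and it belongs in the analysis.

So she begins by matching contigs to source transcripts through reciprocal best alignment. She counts any unmatched contigs separately, without assuming that they are wrong. For each match, she divides the correct bases by contig length to get P, and by transcript length to get R. Her accuracy measure is F = 2PR/(P + R).

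Next she plots each score against F, as you would before any correlation. She then computes the two Spearman coefficients on the same contigs, giving tied values their average rank.

For uncertainty, she resamples contigs with replacement, keeping each contig's accuracy and two scores together, and recomputes the difference between the coefficients each time. The middle 95 percent of those differences gives her a paired bootstrap interval.

Finally, she reports the contig count, both coefficients, their difference and its interval. If the interval excludes zero, she can say which scorer did better on this assembly. If it includes zero, her data do not clearly separate them.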